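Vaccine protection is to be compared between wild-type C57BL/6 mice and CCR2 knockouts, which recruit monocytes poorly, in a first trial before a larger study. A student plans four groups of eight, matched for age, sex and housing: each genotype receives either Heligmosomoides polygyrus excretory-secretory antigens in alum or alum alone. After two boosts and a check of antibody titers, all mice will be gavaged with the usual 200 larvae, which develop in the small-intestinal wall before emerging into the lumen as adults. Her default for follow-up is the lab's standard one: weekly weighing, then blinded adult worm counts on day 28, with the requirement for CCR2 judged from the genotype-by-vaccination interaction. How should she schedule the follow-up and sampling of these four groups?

The comparison is well constructed. Alum-only groups account for a genotype difference in baseline susceptibility, titers will expose a gross failure of immunization, and the interaction is the right test. Eight mice per group may miss a modest effect, which is acceptable in a first trial. Day 28 counts cannot distinguish larval killing from later expulsion, but they do measure overall protection, provided the mice reach that day.

That condition deserves a closer look. Weekly weighing is adequate in wild-type mice because they tolerate 200 larvae well. The larvae nevertheless breach the intestinal lining twice, entering in the first day or two and emerging around days eight to ten. Tolerating this depends on containing gut bacteria and repairing the wounds, and recruited monocytes contribute to both. The knockouts lack much of that response, so a routine dose could cause bleeding, peritonitis or sepsis. Neutrophils and resident macrophages may compensate, but nothing in the plan establishes that they will.

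Such illness could begin and become fatal between two weekly weighings. It would also damage the comparison, because losses might fall unevenly on vaccinated and alum-only knockouts, leaving an interaction calculated from selected survivors. Lowering the dose now would be premature, and scheduled early culls would deplete already small groups. However, the weeks of immunization leave time to test tolerance without delaying the trial.

She should therefore first challenge three or four spare, unvaccinated knockouts and follow them for two weeks, lowering the dose for all four groups if they become ill. In both that pilot and the main trial, she should weigh and examine the mice daily from gavage through day 14, with a second daily check around emergence and predefined humane endpoints. Any mouse removed should have a prompt necropsy, with gut histology and spleen culture, and be reported as an outcome for its group. Once the mice are stable beyond day 14, weekly weighing can resume, ending with the blinded worm counts on day 28.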